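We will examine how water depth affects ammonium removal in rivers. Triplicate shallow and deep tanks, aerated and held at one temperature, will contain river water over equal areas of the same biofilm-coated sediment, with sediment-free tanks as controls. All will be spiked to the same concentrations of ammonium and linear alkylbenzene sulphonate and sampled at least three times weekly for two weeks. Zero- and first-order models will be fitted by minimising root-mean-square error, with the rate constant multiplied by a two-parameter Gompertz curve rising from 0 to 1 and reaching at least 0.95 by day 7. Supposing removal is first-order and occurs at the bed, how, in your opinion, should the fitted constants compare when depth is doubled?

A mass balance sets the expectation. If the bed removes ammonium at a flux vC, where v is a transfer velocity and C is concentration, a tank with bed area A and depth h loses vAC from a volume Ah. The first-order constant is therefore v/h. With the same sediment, bed area and temperature, v should be similar at both depths, so doubling the water column gives the same bed twice as much water to clear.

One possible complication is that the Gompertz term can trade off against the rate constant, with a slow decline being fitted as a longer lag. To conceal a twofold difference, the deep tanks' multiplier would have to stay near half that of the shallow tanks through the informative part of the run. Requiring it to reach 0.95 by day 7 largely prevents this, because the second week is fitted at essentially the full rate. The shallow constant would be poorly defined if nearly all the ammonium disappeared during the lag, but that would be evident in the data, and nothing given suggests it.

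A second possibility is that v itself changes with depth. The deep tanks supply twice as much ammonium and surfactant per unit of bed, which could support more biofilm growth, and mixing at the bed may differ. Cancelling the depth effect would require v to double. With a common established biofilm, equal starting concentrations and aeration to supply oxygen and mixing, a modest difference is more likely. Removal in the water column would also pull the constants together, but it is excluded by the supposition and checked by the sediment-free tanks.

The fitted first-order constant should therefore be about half as large when depth is doubled, and the half-life after the lag about twice as long. Multiplying each constant by its depth should give approximately the same transfer velocity in both treatments.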